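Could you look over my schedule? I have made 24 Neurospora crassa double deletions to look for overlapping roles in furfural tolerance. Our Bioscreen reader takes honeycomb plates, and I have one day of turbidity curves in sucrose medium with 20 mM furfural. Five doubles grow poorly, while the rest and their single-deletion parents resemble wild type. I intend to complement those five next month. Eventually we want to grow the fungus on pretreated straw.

Put every double and its parents on furfural agar, alongside a repeat liquid run, before choosing any for complementation. A deletion can leave turbidity normal while markedly slowing colony growth, possibly because early readings mostly reflect germination and initial biomass. You could therefore overlook sensitive doubles, or mistake a sensitive parent for an unaffected one.

1. Calibrate each format with wild type at 0, 15, 30 and 60 mM. Retain a moderate and a strong dose, since a defect may show at only one. At two million conidia per milliliter, expect the highest to roughly halve early liquid growth.

2. Use sucrose throughout. Carbon source shifts tolerance, so retest hits on your straw substrate later.

3. Spot equal inocula on treated and untreated agar, with three independent replicates and concurrent wild type. Measure radii over several days. Even wild type may stall for nearly two days at 60 mM, so note the delay and fit the slope once growth starts.

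4. Calculate S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). Values under one show sensitivity beyond a double's general sickliness.

5. Read the honeycomb plates every 15 minutes for about 20 hours, subtracting matched blanks and initial absorbance. Lag delay is treated minus untreated time to detectable growth. Inhibition is 1 − treated/untreated endpoint absorbance. Avoid curve area, which merges them.

6. Derive cutoffs from wild-type replicate variation. Advance anything reproducibly sensitive by any measure in either format.

7. Complement each hit in the assay that exposed it, count germinated conidia at four and six hours, and try constitutive expression to see whether tolerance improves.

The disagreement between formats is documented for very few genes, and agar may miss things too. Plotting S against your liquid scores will show how much it matters in this panel.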